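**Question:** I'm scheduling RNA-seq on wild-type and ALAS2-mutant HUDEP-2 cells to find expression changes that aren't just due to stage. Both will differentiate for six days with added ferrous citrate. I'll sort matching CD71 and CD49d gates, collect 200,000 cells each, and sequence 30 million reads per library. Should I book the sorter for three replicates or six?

**Best answer:** Either number assumes that two indicators vouch for each other while one mutation acts on both. Errors with a common source line up, and repetition only makes the wrong answer more precise. Two PCR tests for the parasite Giardia can agree on an animal-adapted type while missing a human-infecting type in the same sample, probably because both favor the same member of the mixture.

Your markers are such a pair. In heme-deficient, iron-loaded HUDEP-2 cells, CD71 and CD49d can both run low even though maturation is behind. This rests on few mutants, and iron is only the suspected cause. Still, identical gates could collect younger mutant cells alongside older controls, leaving stage differences in your gene list.

CD49d cannot independently certify the match, so schedule an earlier wild-type harvest in place of the sort. First score May-Grünwald-Giemsa cytospins blind, by nuclear condensation and size. Include mutants given 1 mM 5-aminolevulinic acid, which should yield more mature forms if heme shortage holds them back. Then choose a time, perhaps day 4.5, when wild type looks no more mature than day 6 mutants. Include that harvest in every replicate. Expression deficits that persist against it are unlikely to reflect delay alone.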